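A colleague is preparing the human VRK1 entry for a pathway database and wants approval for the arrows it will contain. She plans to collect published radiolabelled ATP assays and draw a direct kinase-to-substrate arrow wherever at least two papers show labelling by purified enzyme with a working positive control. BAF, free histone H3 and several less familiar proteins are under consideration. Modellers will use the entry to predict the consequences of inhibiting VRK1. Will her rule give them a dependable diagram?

The rule needs one major change, which is to sort the evidence by enzyme construct before counting papers. Human GST-VRK1 from *E. coli* labels BAF and, less strongly, free H3. With GST removed, it labels BAF just as well, but H3 labelling cannot be detected. His-tagged and FLAG-tagged VRK1 behave like the cleaved enzyme. Papers using the fusion can thus agree with each other, have sound positive controls and still share an artefact, which the modellers would inherit as a direct reaction.

I recommend the following procedure.

1. Read each methods section and record the tag, whether it was removed before the assay, the form of the substrate and the detection method. Ask the authors if the construct is unclear.

2. Separate results obtained with intact GST fusions from those obtained with cleaved or small-tag enzyme. For a new substrate, assign fusion-only evidence to the preparation, however many papers repeat it.

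3. Look for the deciding comparison, or request it from a collaborating lab. Enzyme with and without GST should be run side by side on the candidate and BAF, at equal molar concentrations and below signal saturation. Loss of the candidate signal alone marks it as dependent on the GST preparation.

4. Accept fusion data wherever GST-free enzyme shows the same activity under comparable conditions. BAF qualifies.

5. Do not use fusion radiolabelling of free H3 to support an arrow. Assess other H3 formats separately, because the negative result doesn't extend to all of them. On a short H3 peptide with antibody detection, GST-tagged and FLAG-tagged VRK1 have similar weak activity.

She should draw the BAF arrow now, add others where GST-free enzyme supports them, and keep fusion-only candidates in the entry's notes and out of the diagram.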